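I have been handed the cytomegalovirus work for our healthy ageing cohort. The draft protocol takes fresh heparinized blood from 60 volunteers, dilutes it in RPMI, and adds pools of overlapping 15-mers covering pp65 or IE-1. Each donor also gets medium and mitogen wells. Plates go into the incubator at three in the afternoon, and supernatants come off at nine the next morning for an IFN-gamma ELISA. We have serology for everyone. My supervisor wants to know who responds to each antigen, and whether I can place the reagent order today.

The cells spend only eighteen hours with the peptides, and that settles the order. Peptide pools in diluted whole blood would worry me if the culture ran for a week. A response that long needs continued stimulation of dividing cells, and blood proteases probably destroy short peptides too early. A well-recognized antigen can then give little or no IFN-gamma, so I would buy recombinant protein. The evidence for that is preliminary and laboratories disagree, so I would also check a known antigen in both formats, overnight and at day seven.

Our harvest is the next morning, however, and peptides work well over that interval. They also avoid the bacterial contaminants that can come with recombinant protein. I will keep the protocol as drafted.

1. I will order both pools, together with a pool from a widely recognized antigen, so that my positive antigen control has the same format as the test antigens.
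2. I will run a few seropositive and seronegative volunteers first, to confirm that the assay separates them in our hands.
3. For each donor, I will set up the pools, the mitogen and the medium control, matching the solvent concentration in the medium wells to that in the peptide wells.
4. I will incubate at 37°C in 5% CO₂, collect supernatants at eighteen hours, and measure IFN-gamma.
5. I will subtract each donor's own background, and repeat any sample with a failed mitogen control.
6. I will use the seronegative volunteers to set a positivity threshold for each pool, then count the responders.

In the report I will say that an overnight assay mainly detects circulating effector cells. That is a reasonable measure for the question I was asked, and negative wells with good controls can be read in the ordinary way. The order can go in today.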